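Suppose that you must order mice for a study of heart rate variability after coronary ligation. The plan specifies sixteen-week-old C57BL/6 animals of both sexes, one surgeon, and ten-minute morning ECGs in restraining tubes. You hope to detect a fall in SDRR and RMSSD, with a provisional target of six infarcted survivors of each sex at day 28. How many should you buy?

Any sample size assumes an effect, and this one assumes that the readouts have some distance to fall. When the conditions of measurement already hold a quantity near its lower limit, injury can remove little more. Extra replicates then only sharpen the estimate of a tiny difference.

Here the limit may come from the pairing of strain and tube. Restrained C57BL/6 mice have fast, very regular heartbeats, probably because sympathetic drive predominates. Even large infarcts can leave both indices unchanged, so a well-filled study might wrongly report intact autonomic control.

Settle the strain before the number, choosing it for its baseline variability in your tubes. C57BL/6 × 129 F1 hybrids can start three to four times higher and lose 60–80% after infarction. Results are mixed across laboratories, so first record a few of each background for ten minutes after your intended acclimatisation. Confirm a severalfold gap, and use the hybrids' spread to size the groups for a more modest fall.

Then allow for about half of the infarcted hybrids dying, by ordering 2.5 males or two females per survivor. If six of each sex remains the target, buy fifteen males and twelve females for ligation, plus the shams.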